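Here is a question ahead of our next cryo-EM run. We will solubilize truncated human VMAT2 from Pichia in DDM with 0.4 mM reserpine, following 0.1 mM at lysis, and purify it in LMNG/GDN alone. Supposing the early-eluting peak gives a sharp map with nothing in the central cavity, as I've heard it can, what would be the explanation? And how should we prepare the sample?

The cause hasn't been pinned down. That peak is VMAT2 joined to host cytochrome c oxidase, and it does purify vacant. Poor initial loading, loss on the columns and an oxidase preference for empty transporter all remain candidates. The site itself still works, binding reserpine afterward in the absence of a proton gradient.

Reports differ between groups, so measure your own occupancy by LC-MS before and after redosing, stripping free drug and subtracting a micelle control. Whatever the explanation, treat the purified peak with 100 µM reserpine for 2 hours on ice before making grids.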